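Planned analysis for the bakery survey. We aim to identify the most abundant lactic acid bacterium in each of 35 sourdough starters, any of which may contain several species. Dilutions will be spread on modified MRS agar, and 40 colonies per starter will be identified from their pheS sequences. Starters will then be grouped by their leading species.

Matching colonies alone will not establish dominance. For chicken gut Campylobacter, picks often miss abundant types growing alongside them, and the only type picked can represent just a fifth of direct reads. Sourdough may or may not be affected as badly.

For five starters, we will therefore also deep-sequence pheS from dough, for composition, and from whole-plate harvests, for what grows. If species at frequency p escape picking more often than (1 − p)^40 predicts, we will group all starters by direct sequencing of the dough.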